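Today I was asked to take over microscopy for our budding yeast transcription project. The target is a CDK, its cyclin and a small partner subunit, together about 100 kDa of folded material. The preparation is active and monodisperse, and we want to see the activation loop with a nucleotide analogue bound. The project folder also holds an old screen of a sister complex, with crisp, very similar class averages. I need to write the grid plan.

Those look-alike averages are the warning. They suggest that a close relative froze with one face against the air–water interface. If mine does likewise, its map will streak along that view however good the ice is. A single view tilted by θ covers a fraction sin θ of Fourier space, so 30° buys only half, through thicker effective ice. I should change how the particles lie, starting with the first session.

First I need the additive peptide that resembles cyclin B1's amino terminus. It has 21 residues, five lysines, no aromatics and a net charge near +4. Anything merely similar would be untested.

I will bring the complex to 0.4 mg/mL in 40 mM HEPES pH 7.9, 200 mM KCl and 2 mM MgCl₂. On ice, I will add the nucleotide analogue, set aside a control, and give the rest 200 µM peptide, about a 50-fold molar excess. Each plasma-cleaned R1.2/1.3 holey gold grid gets 4 µL at 5 °C and 100% humidity, then a 1–2 second blot before plunging.

Next comes the decision that matters most. I will screen at least 500 movies from each condition with live 2D classification and 3D refinement, then compare angular distributions and directional resolution. I will advance a grid only if its views are widely spread and its density is free of streaks. The control matters because the evidence comes from one laboratory and the size of the benefit is unknown.

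For the main run, I will use 300 kV, roughly 0.5 Å pixels, 70 electrons/Å² and 0.8–1.8 µm underfocus, allowing for tens of thousands of movies. While modelling, I will inspect the substrate groove for bound additive.

If the bias survives, I will consider trimming flexible domains, then try detergent or tilting. If the control already has adequate views, I will leave the peptide out.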